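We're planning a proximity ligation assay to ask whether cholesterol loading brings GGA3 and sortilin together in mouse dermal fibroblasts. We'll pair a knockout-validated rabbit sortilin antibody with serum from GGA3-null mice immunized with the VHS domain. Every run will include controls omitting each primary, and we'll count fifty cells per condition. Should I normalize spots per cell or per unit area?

Most people would ask about spots from the probes alone, which your omission controls will reveal. Those controls can't tell you which protein a primary has bound, however, and yours targets a domain found throughout a family. With little target available, binding to better-expressed family members can generate most of the counts.

These fibroblasts offer very little GGA3 and a good deal of GGA1, which also binds sortilin. Under either normalization, you might credit GGA3 with GGA1's encounters.

Mice lacking GGA3 can still raise antibodies that recognize their own GGA1, at least on blots, so test specificity in your assay. Blot loaded and unloaded cells beside brain for all three GGAs, and change cell type if GGA3 is undetectable. Then run the ligation in wild-type, GGA3-null and GGA1-null cells, or verified knockdowns. Spots surviving complete loss of GGA3 aren't reporting it. Once you have GGA3-dependent spots, count them per cell, and also per area if loading changes cell size.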